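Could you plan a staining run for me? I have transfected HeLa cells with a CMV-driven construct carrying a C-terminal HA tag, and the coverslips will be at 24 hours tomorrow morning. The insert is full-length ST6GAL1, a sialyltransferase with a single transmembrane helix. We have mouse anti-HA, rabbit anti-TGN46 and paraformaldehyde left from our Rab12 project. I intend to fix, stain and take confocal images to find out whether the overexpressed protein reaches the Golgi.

Direct fixation suits this construct. It causes trouble when a protein also has a large soluble pool in the cytosol. Overexpressed Rab12, tagged at either end, can look diffuse because that pool is crosslinked over its Golgi signal. The remedy there is to open unfixed cells briefly with cold digitonin and wash them before fixation. That treatment has had mixed results between labs, so check it against unextracted cells if you return to Rab12.

Your enzyme has a transmembrane helix. It enters the ER membrane as it is made and travels through the secretory pathway, so there is no comparable cytosolic pool to remove. Proceed as you intended.

1. Include an untransfected coverslip, plus one stained for each antigen alone to check bleed-through.
2. Rinse gently with PBS and fix in 4% paraformaldehyde for 15 minutes.
3. Wash three times with PBS.
4. Block for 30 minutes in PBS containing 2.5% fetal bovine serum, 0.1% Triton X-100 and 0.2 M glycine. The Triton matters because your tag faces the Golgi lumen.
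5. Apply both primary antibodies at their established dilutions for an hour, then wash three times.
6. Apply spectrally distinct anti-mouse and anti-rabbit secondaries for an hour in the dark. Wash three times and mount.
7. Image the channels sequentially without saturation, using the untransfected cells to judge background.

Look for a perinuclear HA ribbon that overlaps or closely follows TGN46. A small offset is reasonable because the two proteins need not occupy identical Golgi subcompartments. Give most weight to modestly expressing cells, since heavy expression can back the enzyme up in the ER. If you see a network with a nuclear rim, confirm it with an ER marker and try less DNA.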